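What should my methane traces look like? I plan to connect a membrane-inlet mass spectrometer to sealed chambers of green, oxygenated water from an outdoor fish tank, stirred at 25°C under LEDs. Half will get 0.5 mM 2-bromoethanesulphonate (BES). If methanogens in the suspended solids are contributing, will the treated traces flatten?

You are reading a total and expecting one inhibitor to remove one component. If it also shifts a neighbouring process, you see the combined change. Mirin poses this problem in DNA research: it protects reversed replication forks from degradation but may also encourage their formation, so counting them can overstate degradation.

For you, the neighbour is any other methane source. In lake water with light and oxygen, BES can accelerate production, sometimes many-fold, without detectable methanogen activity. That is only a suspicion for tanks, but your traces might flatten, steepen or overlap. Overlap could conceal fully inhibited methanogens, and you would wrongly write them off.

Run triplicates in light and darkness, and test slopes in both directions. Steeper BES traces would demonstrate stimulation. Above all, filter untreated water at the start and end for transcripts of the methanogen gene mcrA, with a known detection limit. Until you have those, label the difference "net effect of BES".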